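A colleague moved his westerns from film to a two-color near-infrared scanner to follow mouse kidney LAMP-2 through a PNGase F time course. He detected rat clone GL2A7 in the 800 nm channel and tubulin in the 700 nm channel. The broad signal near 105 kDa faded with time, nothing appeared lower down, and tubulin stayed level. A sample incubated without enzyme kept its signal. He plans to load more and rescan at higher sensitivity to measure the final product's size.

A more sensitive scan is unlikely to help. Expect GL2A7 to lose recognition of mouse LAMP-2 after PNGase F, leaving an empty lane whichever detector you use. The product is probably on the membrane at roughly 40-50 kDa. He should rerun the same samples with an antibody validated on deglycosylated LAMP-2, for example one against the cytoplasmic tail of an isoform present in kidney. Not every lab sees this loss, so he should compare both antibodies side by side. A lower band seen only with the second confirms lost recognition and supplies the size.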